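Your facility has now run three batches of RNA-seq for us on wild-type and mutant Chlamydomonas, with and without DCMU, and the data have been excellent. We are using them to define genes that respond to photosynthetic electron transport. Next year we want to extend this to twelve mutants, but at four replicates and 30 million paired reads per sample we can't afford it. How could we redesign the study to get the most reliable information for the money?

I'd cut depth first and preserve replication, which matters more for detecting differential expression.

1. Aim for about 10 million reads per sample, single-end if cheaper. Subsample your existing data first to check that your DCMU-responsive genes survive.
2. Price 3' tag libraries with early pooling, since library preparation will now dominate costs. You lose isoform information, so pilot them on leftover RNA.
3. Keep four independent cultures per strain, or three if necessary, splitting each into DCMU and vehicle. Including wild type, that is 104 or 78 libraries.
4. Include wild type in every batch, harvest at the same time of day, and test the genotype by treatment interaction.

If that is still too expensive, screen all twelve by qPCR on 10 to 20 responsive genes and sequence the most informative mutants.

DCMU is fairly selective, but off-target induction could make a signalling mutant look normal. Check by qPCR that key genes also respond to atrazine, and stop responding to DCMU in a strain lacking photosystem II, against its own untreated baseline.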